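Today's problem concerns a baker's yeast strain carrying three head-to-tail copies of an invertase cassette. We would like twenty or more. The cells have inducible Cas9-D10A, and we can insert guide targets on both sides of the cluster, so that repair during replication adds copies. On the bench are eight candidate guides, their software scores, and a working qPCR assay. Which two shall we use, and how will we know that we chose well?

Most of you would take the top two. Yet two strong nicks can deliver less than the sum of their separate effects, and the same strong target on both sides can fail completely. Perhaps simultaneous breaks spoil repair, though that is unproven. What you want is one strong nick and one gentler nick.

Begin by setting aside the software scores, which predict expansion poorly. Rank the guides by single-nick expansion, or with a plasmid reporter whose fluorescence is restored by nick-induced recombination. Put a strong target on one flank. On the other, put a different target with roughly a third to half of that solo rate. Build a version with a weak partner too, because a guide that barely works alone can multiply the strong one's effect. Include a replication origin in the repeating unit, as this helps expansion.

Now, strength belongs to a guide at its position. A good guide moved farther from the array may become feeble and still be a useful partner. So in each finished construct, run no guide, each guide alone, and both together. Induce at least three cultures per condition for about three days, measuring mean copy number by qPCR before and after.

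Count generations by adding log2(final density / initial density) over all passages. Your rate is final copies minus initial copies, divided by generations. Synergy is the pair's rate divided by the sum of the solo rates, with values above one meaning more than additive. Test the interaction by two-way ANOVA, correcting for multiple comparisons.

Pick the winner by absolute gain, since tiny denominators flatter ratios. If expansion stalls, try weakening one side. This advice rests on few pairs and two arrays, with no established best ratio, so your own comparison decides. Finally, confirm tandem structure with long reads and select clones by invertase output, which may peak at an intermediate copy number.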